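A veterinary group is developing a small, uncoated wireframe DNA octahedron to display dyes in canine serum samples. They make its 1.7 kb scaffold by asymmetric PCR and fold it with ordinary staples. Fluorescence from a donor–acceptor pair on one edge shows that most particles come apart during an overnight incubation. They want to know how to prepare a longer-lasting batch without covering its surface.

Start from what produces the signal. Donor quenching persists while the edge holds together, so E = 1 − I_DA/I_D, using donor intensities with and without acceptor. Intact and digested particles contribute proportionally, which gives an intact fraction of (E − E_digested)/(E_initial − E_digested). A final DNase treatment supplies the baseline.

That fraction depends on both backbone resistance and fold quality. Adding α-thio-dNTPs to the PCR introduces nuclease-resistant phosphorothioate linkages, but too many impair folding, and misfolded particles degrade readily. Survival therefore rises and then falls. Folding suffers at around 35% substitution and is poor at 50%, where the polymerase still works, so yield cannot locate the peak.

The best share is about 15–20%. Use 160 µM normal and 40 µM α-thio-dNTP for each base, purify the scaffold, and anneal as usual. Expect roughly twice as many intact particles at ten hours.

The optimum rests on limited evidence from one geometry. Compare 0, 10, 15, 20 and 35% in one lot of canine serum, and confirm folding by microscopy, because FRET sees only the dyes' neighbourhood.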